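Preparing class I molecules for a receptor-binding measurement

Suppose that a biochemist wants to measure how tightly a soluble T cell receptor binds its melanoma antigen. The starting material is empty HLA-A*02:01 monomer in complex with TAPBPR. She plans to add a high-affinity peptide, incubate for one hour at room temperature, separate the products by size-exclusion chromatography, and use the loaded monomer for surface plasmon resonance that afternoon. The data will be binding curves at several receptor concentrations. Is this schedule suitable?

The time allowed for loading should suit the complex being loaded. An hour is too short for tetramers of mouse H-2Dd held by TAPBPR. In the one high-affinity peptide's case for which this is known, the chaperone remains through exhaustive washing, and half-maximal staining requires about 2.5 times as much reagent as it does after overnight loading. Such tetramers are therefore loaded overnight, washed, examined for TAPBPR by SDS-PAGE, and tested for peptide exchange before they are pooled.

Here, however, the material is HLA-A*02:01 monomer. Given a high-affinity peptide, this complex releases TAPBPR within an hour at room temperature. The chromatography then has only to separate loaded monomer from released chaperone and spare peptide, and an overnight incubation is unnecessary. The timing is not established for human tetramers, but no tetramer is being loaded in this experiment.

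The biochemist should keep her schedule. She should incubate for the hour, collect the monomer peak, make her customary checks of purity and concentration, and record the binding curves that afternoon.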